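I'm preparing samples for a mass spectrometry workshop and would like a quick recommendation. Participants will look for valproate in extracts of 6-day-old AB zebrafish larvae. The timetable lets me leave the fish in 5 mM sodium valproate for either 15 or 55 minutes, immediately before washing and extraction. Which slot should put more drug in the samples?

The usual rule is to soak longer, and its weakness appears overnight. At this dose, AB larvae of that age hold roughly two-thirds less valproate after 18 hours than after one, although labs' results differ and overnight users should check their own. Both of your options end within the first hour, when levels in these larvae are still climbing, so the rule holds for you. Book the 55-minute slot, wash all the larvae thoroughly in the same way, and extract them as planned.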